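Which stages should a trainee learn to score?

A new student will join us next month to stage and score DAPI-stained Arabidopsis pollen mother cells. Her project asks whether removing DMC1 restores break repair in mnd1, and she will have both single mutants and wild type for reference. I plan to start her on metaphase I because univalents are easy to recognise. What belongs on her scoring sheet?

Teach her to recognise anaphase II, and base the repair verdict on fragments and chromatid links there. Metaphase II is too early, as sisters remain attached.

In mnd1 dmc1 pollen mother cells, ten seemingly intact univalents appear in a sizeable minority of first-division spreads, although nearly every second-division cell contains fragments. A sheet limited to metaphase I would exaggerate rescue.

Give her separate columns for each stage and genotype, and explain that uneven numbers of whole chromosomes aren't breakage. Have her complete the anaphase II column before she concludes anything about repair.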